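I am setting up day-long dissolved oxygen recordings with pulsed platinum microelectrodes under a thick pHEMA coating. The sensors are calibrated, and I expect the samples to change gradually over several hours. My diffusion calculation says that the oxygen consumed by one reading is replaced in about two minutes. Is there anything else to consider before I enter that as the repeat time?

Yes. Frequent pulses can themselves drive the current upward, so replenishment does not guarantee stability. Expect a false gain of around two-thirds per day at two-minute spacing, against a few percent with hourly readings.

Start hourly. If you need more points, keep the interval above run length × drift per pulse / acceptable drift. With 0.1% per pulse and 5% acceptable over a day, that is about 30 minutes. The per-pulse value is tentative, so rehearse the full schedule on at least three sensors in protein-free buffer at constant oxygen and temperature.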